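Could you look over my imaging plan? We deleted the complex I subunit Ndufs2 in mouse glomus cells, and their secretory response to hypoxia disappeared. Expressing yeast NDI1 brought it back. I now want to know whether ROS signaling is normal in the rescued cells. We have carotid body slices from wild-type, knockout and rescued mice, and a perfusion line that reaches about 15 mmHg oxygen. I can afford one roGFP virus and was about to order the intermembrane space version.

Order the matrix version, because NDI1 faces the matrix. Hypoxia normally raises intermembrane space ROS and lowers matrix ROS. With NDI1, expect both to rise, so your intended probe could look normal while missing a reversal. Reduced ubiquinone probably accumulates and stalls NDI1, which then leaks electrons into the matrix.

1. Make sure the transgene carries no GFP reporter, which would contaminate the signal.
2. Follow each cell through baseline, hypoxia and recovery, then check the probe with 0.1 mM hydrogen peroxide.
3. Subtract background and calculate R = F400/F484. Take ΔR = R(hypoxia) − R(baseline), reading before reoxygenation.
4. Compare signs. Expect negative values in wild type and knockout, and positive values, meaning oxidation, in the rescue. The evidence for this pattern is limited, so use pilot recordings to judge its size and scatter.
5. Confirm that the rescue's hypoxic rise in NADH autofluorescence survives 1 µM rotenone.

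A reversible matrix rise found only with NDI1 means that secretion has returned with altered ROS compartmentalization. It does not show that ROS drives secretion, since NADH signaling returns too.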